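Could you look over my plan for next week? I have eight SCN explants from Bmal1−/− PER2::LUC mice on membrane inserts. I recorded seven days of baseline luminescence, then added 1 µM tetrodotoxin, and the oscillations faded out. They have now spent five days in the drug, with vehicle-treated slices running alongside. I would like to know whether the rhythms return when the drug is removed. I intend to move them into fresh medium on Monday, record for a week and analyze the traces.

Your plan is sound. Bmal1-null explants usually need a second washout after days in the cAMP pathway inhibitors MDL-12,330A or H-89, so a single medium change underestimates recovery from those drugs. You used tetrodotoxin, and mutant slices resume cycling immediately after its removal, as wild-type slices do. One washout is appropriate.

On Monday, lift each insert into a new dish holding 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Seal it and record at 36 °C for the week. Transfer the vehicle slices in the same session so that the handling matches.

For the analysis, subtract the drift and look for repeated peaks, since a medium change can produce a single peak by itself. Compare each slice's peak-to-peak intervals with its own baseline. These mutants average roughly 18 hours, with a spread of several hours, so demanding a steady 24-hour period would exclude slices that have recovered. Then report the fraction that resumed cycling.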